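A large bound peak on a boronate column is easily misread as heavy sugar attachment to a protein. With acidic proteins, the usual salty loading buffer can make sugar-free molecules stick as well, possibly by damping their repulsion from the column.

A brighter signal in flow cytometry is just as easily misread as tighter binding. Albumin at the levels found in blood can brighten cells that display a target-binding protein, possibly because less target is lost to plastic. Both readings partly reflect a concentrated ingredient of the medium.

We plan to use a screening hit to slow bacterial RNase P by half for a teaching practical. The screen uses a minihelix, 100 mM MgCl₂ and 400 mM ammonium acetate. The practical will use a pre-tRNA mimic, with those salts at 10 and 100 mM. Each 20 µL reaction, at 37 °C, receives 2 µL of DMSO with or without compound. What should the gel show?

A tenth of each reaction is carrier, and at that abundance minor interactions can govern the outcome. DMSO, like the salt and albumin, will contribute to the reading, though it is known to push this one down. Expect weak product bands even without compound, possibly too weak to show a halving.

RNase P can tolerate 30% DMSO on a minihelix in high magnesium and salt, but only about 2% on the mimic in this buffer.

1. Measure initial rates in the practical's mixture at 0, 0.5, 1, 2, 5 and 10% DMSO.
2. Concentrate the stock enough to keep the vehicle rate near the solvent-free rate.
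3. Failing that, dissolve fresh solid in PEG 200, confirm solubility, and titrate PEG up to 10%.
4. Find the half-inhibitory dose afresh in the final solvent.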